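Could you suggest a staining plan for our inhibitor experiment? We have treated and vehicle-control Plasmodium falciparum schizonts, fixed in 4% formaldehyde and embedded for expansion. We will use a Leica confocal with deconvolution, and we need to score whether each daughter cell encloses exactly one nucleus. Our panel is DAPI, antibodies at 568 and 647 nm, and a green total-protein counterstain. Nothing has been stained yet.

Your score depends on seeing boundaries, so the key decision is the counterstain's buffer. Use DyLight 488 NHS ester in 3% BSA/PBS, which delineates parasite plasma membranes, nuclear envelopes and the surrounding red cell. Conventional protein-free PBS would mainly accentuate rhoptries and centriolar plaques, and prior blocking would not change that.

1. Test both buffers on one divided control gel. The evidence is slim, so confirm that your Leica resolves the outlines.
2. Block for 30 minutes in 3% BSA, incubate with primaries and wash.
3. Add 10 µg/mL ester, DAPI and secondaries, all in 3% BSA/PBS. Shake gently for 2.5 hours at room temperature, away from light.
4. Give three 10-minute PBS-Tween washes, expand in water and image every 0.2–0.3 µm in z, noting the buffer.
5. Subtract the ester channel from DAPI to help part adjacent nuclei. Threshold automatically and review the surfaces for fusion, fragmentation and hollowing, especially in treated cells.

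Assign nuclei to daughters by eye in the original slices. Automated whole-cell segmentation would need its own validation.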